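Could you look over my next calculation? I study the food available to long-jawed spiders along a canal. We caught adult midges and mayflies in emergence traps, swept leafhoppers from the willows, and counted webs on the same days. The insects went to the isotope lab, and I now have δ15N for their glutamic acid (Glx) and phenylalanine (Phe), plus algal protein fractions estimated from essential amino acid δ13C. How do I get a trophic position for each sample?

Use the standard equation. Projects like yours need a different one when the tissue comes from spiders, which appear to widen the Glx−Phe difference by only about 1.9‰ instead of 7.6‰, and so score about 0.75 too low. You only counted webs. Your samples are insects with no spider step beneath them, so that adjustment would wrongly raise their positions.

1. Calculate each sample's producer baseline as β_mix = 3.4 × f − 8.4 × (1 − f), where f is the fraction of protein from algae rather than C3 plants. Count any share from submerged leaf litter as terrestrial.

2. Calculate trophic position as TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64.

3. Propagate uncertainty in the measurements, the constants and f. Take particular care over f, since an error of 0.1 moves TP by about 0.15.

If some midges land well above 2, leave the baseline alone. Omnivory and feeding on microbes add real steps.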